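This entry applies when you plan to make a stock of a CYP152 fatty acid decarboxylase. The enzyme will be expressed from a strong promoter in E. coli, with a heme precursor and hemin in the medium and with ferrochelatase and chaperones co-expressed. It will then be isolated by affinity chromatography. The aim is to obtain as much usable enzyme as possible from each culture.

The strong promoter makes protein faster than the cells can provide heme. Even with all these supplements, immediate purification leaves about half the enzyme without its cofactor.

1. Clarify the lysate and measure its total protein, because that sets the hemin dose.

2. Add 0.02 mg hemin per mg total protein. A fresh solution in dilute NaOH may ease the addition. Recheck the pH, since that solution is alkaline.

3. Incubate for 16 hours before any column. This is the essential step, taking occupancy to roughly three quarters and increasing heme-bound yield by about half. The hemin likely lodges in pockets left vacant during expression.

4. Centrifuge, run the affinity column, and desalt, to remove precipitate, host proteins and spare hemin.

5. Measure moles of heme per mole of enzyme, for instance by pyridine hemochromagen and Bradford assays. Treated enzyme is active, but record activity per heme too, as some counted heme could be wrongly bound.

6. Store the stock without further treatment, because another incubation after purification binds no additional heme.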